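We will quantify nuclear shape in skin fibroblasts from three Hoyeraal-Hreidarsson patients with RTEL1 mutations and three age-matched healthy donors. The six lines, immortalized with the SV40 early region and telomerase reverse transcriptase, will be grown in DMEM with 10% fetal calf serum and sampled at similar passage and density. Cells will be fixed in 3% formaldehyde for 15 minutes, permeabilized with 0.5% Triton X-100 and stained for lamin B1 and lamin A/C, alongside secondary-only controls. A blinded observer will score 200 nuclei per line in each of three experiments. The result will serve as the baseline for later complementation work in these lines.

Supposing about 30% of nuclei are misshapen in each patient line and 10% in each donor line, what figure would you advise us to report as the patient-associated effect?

I first wonder about immortalization, since SV40 large T antigen promotes abnormal mitoses and can itself distort nuclei, while telomerase may soften a telomere defect. But all six lines received the same treatment, so the donors' 10% already includes the shared background. Immortalization might change the size of the gap relative to primary cells, yet these immortalized lines are exactly what will be complemented, so their gap is the relevant one.

Could quirks of individual lines explain it? They would have to add about 20 points to all three patient lines and none of the donor lines, which seems unlikely at matched passage and density.

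I'd therefore report an excess of about 20 percentage points of misshapen nuclei, 30% versus 10%, which is roughly threefold. I'd show each line's value and base the interval on three individuals per group. I'd describe it as a patient-associated difference in SV40/TERT-immortalized fibroblasts, leaving complementation to establish whether RTEL1 causes it. Full rescue would bring the patient lines down to about 10%.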